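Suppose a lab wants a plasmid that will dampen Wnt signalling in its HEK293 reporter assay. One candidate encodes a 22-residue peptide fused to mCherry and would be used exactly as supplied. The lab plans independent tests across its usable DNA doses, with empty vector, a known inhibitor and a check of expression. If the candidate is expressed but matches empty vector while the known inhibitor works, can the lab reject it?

Reporter output reflects the whole transfected construct, including peptide, tag and surrounding sequence. A negative result therefore applies to that combination. Carrying it over to an early stop allele is unsafe, since such an allele can stay active when a tagged copy of its peptide is inactive. That inference would require testing the exact allele against one that makes no product.

Here, the plasmid tested is the plasmid that would be used, in the same assay, so nothing is being carried over. If it fails to inhibit while the controls work, reject it.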